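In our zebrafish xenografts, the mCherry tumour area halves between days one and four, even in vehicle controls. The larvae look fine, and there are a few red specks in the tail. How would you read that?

My best bet is real tumour cell loss, which is common with poor engraftment or innate immune clearance. The tail specks may be debris or macrophages carrying mCherry, so don't score them as metastases yet.

Image them at high magnification with nuclear and human-specific stains. Count tumour nuclei on days one and four too, since compaction also shrinks area, and add cleaved caspase-3 for apoptosis. Specks present just after injection suggest accidental delivery into the circulation.

Next time, inject cells above 90% viability and hold larvae near 34°C. If loss persists, try macrophage depletion or another line. You can still compare drugs against vehicle, normalising each larva to day one.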